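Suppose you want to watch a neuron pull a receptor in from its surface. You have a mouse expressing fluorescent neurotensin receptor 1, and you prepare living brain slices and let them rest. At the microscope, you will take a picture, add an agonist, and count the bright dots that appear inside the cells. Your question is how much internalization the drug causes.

Your "before" picture may already be an "after." Cutting probably spills the tissue's own neurotensin, sending receptors inside and leaving your drug less to do. So let the slices rest in a reversible antagonist, one micromolar SR48692. Switch to drug-free solution only at the microscope, take your baseline, and add ten micromolar PD149163. Won't leftover antagonist spoil things? At that agonist dose you still get a clear response, although potency and onset measurements could be skewed. The evidence for the benefit is qualitative, so try both recoveries yourself.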